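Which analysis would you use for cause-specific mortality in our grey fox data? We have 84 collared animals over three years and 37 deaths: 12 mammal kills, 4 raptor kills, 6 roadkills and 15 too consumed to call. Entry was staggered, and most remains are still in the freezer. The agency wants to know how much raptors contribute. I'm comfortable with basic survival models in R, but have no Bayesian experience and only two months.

I'd estimate cumulative incidence for each cause with the Aalen-Johansen estimator, keeping unknown as its own category. It handles competing risks and staggered entry, and needs nothing Bayesian. In R's survival package, use survfit(Surv(entry, exit, event) ~ 1, data = foxes, id = fox_id), with event as a factor whose first level is censored. For annual estimates, split records by biological year, give each fox-year its own ID, and bootstrap by animal for intervals. Start the year when plenty of foxes were on air, because early deaths in small risk sets distort the curve. Avoid one minus Kaplan-Meier for each cause, which overstates risk.

Your main limitation is the 15 unknowns. Raptors account for 11% of deaths if none of those were theirs, 18% if they resemble the known deaths, and 51% if all were. Those are raw proportions before sampling error, so rerun the estimator under each scenario. The middle one may well be biased, since roadkills are easy to recognise and heavily eaten carcasses are probably disproportionately predation.

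I'd therefore spend the first month on the freezer. Check inside each mouth first, since a fox that bites an eagle may retain feathers after its wounds are eaten. The sign is unvalidated in grey foxes, so have any feathers identified and count raptor ones as probable kills if nothing suggests another killer. An empty mouth excludes nothing. Swab wounds and collars for both mammal and bird DNA, then have a pathologist skin the remains, especially the nape and shoulders, and look for bruised punctures, which separate killing from scavenging. Mix in some known cases blind as a check. Book the lab now, and don't exclude raptors because a skull is intact or ribs are clipped. Resolving even five cases will help more than a fancier model.

Multiple imputation is worthwhile if field evidence predicts cause well, though four raptor kills give it little to learn from. A Bayesian model using observers' cause probabilities would suit a later paper with a collaborator. I'd skip covariate models for raptors, as there are too few events.

Give the agency the annual probability of a fox being killed by a raptor, with and without probable cases, its confidence interval and the range across scenarios, calling the confirmed figure a minimum.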